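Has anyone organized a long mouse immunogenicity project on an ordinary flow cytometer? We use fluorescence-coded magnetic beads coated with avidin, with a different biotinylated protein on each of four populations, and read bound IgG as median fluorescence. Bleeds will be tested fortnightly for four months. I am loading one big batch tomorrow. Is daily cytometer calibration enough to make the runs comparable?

Calibration cannot detect changes in the bead-bound proteins, and weeks of refrigeration can move their signals either way, particularly with avidin capture. Straight after loading and blocking, freeze each population at −80°C in light-protected, one-run portions, using normal storage buffer without glycerol. Thaw each portion only once. Your bead type needs verifying, so compare frozen and refrigerated portions after 24 hours with triplicate positive-serum dilutions. Look for overlapping curves and a coefficient of variation below about 10%, and prepare failing antigens fresh in small batches. Afterwards, track control serum per antigen on every run.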